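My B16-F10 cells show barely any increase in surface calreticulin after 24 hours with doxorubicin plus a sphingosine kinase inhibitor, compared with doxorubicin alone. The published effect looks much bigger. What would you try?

I'd start with a lower doxorubicin dose and earlier readings. Calreticulin exposure can precede apoptosis, so by 24 hours doxorubicin alone may have saturated the response, or the best responders may have died. Try 0.1, 0.3 and 1 µM at 4, 8 and 24 hours, with vehicle and inhibitor-only controls.

If doxorubicin alone is well above vehicle and the combination pulls ahead at lower doses, you had a ceiling effect. Otherwise, check these in order:

- The staining may be hiding the difference. Doxorubicin fluoresces strongly in the PE and PI channels, so use an Alexa Fluor 647 antibody and a violet viability dye, with an isotype control for each treatment. Stain unfixed cells on ice and compare median fluorescence in live cells only, since leaky cells expose ER calreticulin.
- Harvesting may be losing the signal. Pool the floating cells with those lifted using EDTA, and avoid trypsin.
- The inhibitor may be underperforming. Match the paper's compound and serum type and percentage, since isoform selectivity and serum binding matter. Try fresh stock with a two-hour pretreatment, and confirm that S1P falls if you can.
- Serum supplies S1P, which may mask even complete SphK1 inhibition. This is unproven in B16-F10, so compare treatment in 5% delipidated and 5% ordinary FBS, each against its own doxorubicin-only control. Keep doxorubicin submaximal, as delipidation may sensitise cells.

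Include 1 µM mitoxantrone as a positive control, with its own unstained sample because it fluoresces in the far red. If that works and the combination still adds little, try low-passage cells and measure ATP and HMGB1 release before concluding that the effect is small in your line.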